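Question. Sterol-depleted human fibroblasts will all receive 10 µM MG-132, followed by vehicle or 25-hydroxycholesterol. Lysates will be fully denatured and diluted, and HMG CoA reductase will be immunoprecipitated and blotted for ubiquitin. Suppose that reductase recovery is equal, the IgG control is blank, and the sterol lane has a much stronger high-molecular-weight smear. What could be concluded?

Model answer. The smear might be suspected of belonging to an associated protein, but denaturation strips such proteins away before capture.

A subtler issue is that even the control cells are drugged. A reagent that makes something observable in living cells may also change it, leaving no native baseline. With reductase, this matters when the readout is partner binding. Limited evidence shows that MG-132 can reduce bound UBIAD1 even as it preserves the bait and increases bound Insig-1. Partners should therefore be sought after a brief, inhibitor-free stimulus, and negatives from inhibited cells retested.

This experiment, however, detects ubiquitin covalently attached to the bait and draws no inference from a missing partner. Proteasome inhibition is the standard, appropriate way to keep those conjugates from being destroyed before they can be seen. The ordinary reading stands, with no further arms needed: sterol stimulates ubiquitination of reductase.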